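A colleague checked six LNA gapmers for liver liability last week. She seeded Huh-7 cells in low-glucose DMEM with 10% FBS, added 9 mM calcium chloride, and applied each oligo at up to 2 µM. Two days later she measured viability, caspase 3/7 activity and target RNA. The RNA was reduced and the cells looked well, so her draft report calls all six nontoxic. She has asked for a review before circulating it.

The delivery worked, but the conclusion is premature because the medium contained glucose. Despite its name, low-glucose DMEM provides about 5.5 mM, which lets hepatoma cells live largely on glycolysis. Mitochondrial damage appears to be part of gapmer toxicity, so even an oligo that harms mouse liver may do little to these cultures. Reduced target RNA does not show that the assay could have detected harm.

The essential correction is to substitute galactose, which obliges the cells to use oxidative phosphorylation. For each 50 mL, she should use 43.55 mL glucose-free DMEM, 5 mL FBS, 0.5 mL of 1 M galactose and 0.45 mL of 1 M CaCl₂. The last 1% is for oligo. An otherwise identical glucose medium provides the comparison.

She should then repeat the dilutions, reaching 2–3 µM, with a known hepatotoxic gapmer and a tolerated one alongside. Her single reading was also early. Toxicity tends to be just emerging at two days, with cell loss by three, so she should try days two through five and keep the times at which the references differ most.

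Because growth changes in galactose, every blank-corrected reading needs dividing by the blank-corrected value for oligo-free wells with the same sugar and calcium. The run counts only if untreated galactose cultures remain healthy and the references separate. Using thresholds drawn from those references, she should flag any candidate whose viability falls or caspase activity rises with concentration in galactose. Propidium iodide can confirm death, and JC-1 can test for depolarization.

Her revised report should say that support for this approach with gapmers is narrow and that it needs checking against our compounds with animal data. Even a clean repeat leaves immune effects and mouse-specific RNA off-targets open. For now, all six remain unclassified.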